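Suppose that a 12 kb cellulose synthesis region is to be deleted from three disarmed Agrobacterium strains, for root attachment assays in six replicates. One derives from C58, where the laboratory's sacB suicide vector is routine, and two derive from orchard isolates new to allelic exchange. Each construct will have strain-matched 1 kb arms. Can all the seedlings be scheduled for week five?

The date assumes that a rare event will be as obtainable in new hosts as in a familiar one. DNA that cannot replicate must recombine before it disappears, and where it doesn't, later selection has nothing to work on. For unknown reasons, suicide exchange can succeed in one Agrobacterium strain and give no crossovers in another. The schedule may therefore be optimistic for the orchard strains, and extra weeks of screening or harsher counterselection would not save it.

Test for integration by junction PCR first. For any strain without true integrants, move to a replicating pVS1 donor lacking T-DNA borders. Put FRT-flanked spectinomycin resistance and sfGFP between the arms, and sacB, another resistance gene and eforRed on the backbone. Grow about eight transformants separately overnight without antibiotics, then plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies lacking red, confirm replacement with primers outside both arms, and excise the cassette with Flp. Experience with this route is too limited to predict the screening time, so sow the seedlings only once all three deletions are confirmed.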